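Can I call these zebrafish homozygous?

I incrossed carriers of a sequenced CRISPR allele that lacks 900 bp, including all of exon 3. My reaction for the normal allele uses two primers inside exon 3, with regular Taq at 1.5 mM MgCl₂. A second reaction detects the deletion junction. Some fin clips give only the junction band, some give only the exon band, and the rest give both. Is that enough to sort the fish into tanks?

Best answer: Yes. False wild-type bands arise when a small indel leaves a nearly matching primer site that Taq can still extend. That calls for testing hotter annealing and roughly 0.8–1.0 mM MgCl₂ on known mutants, since labs differ on what works. Your deletion removes both exon primer sites entirely, leaving nothing there to misprime on.

Keep your usual mix. Score junction-only fish as homozygous mutants, fish with both bands as carriers, and exon-only fish as wild type. Check each run against a known carrier, a wild type and water.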